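A response can be over before anyone starts measuring it. Zebrafish larvae regrow sensory hair cells after a day of antibiotic damage, yet a DNA replication label supplied afterwards may mark no extra cells. The precursors probably copied their DNA during the exposure. In general, the visible outcome can arrive well after the event that an assay detects.

Exercise.

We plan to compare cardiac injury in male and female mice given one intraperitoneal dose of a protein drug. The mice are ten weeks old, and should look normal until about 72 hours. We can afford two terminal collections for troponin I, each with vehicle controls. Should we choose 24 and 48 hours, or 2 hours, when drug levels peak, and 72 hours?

Solution. The second schedule leaves nearly three days unwatched, enough for a signal to come and go. Illness corresponds to the regrown cells, and troponin leakage to the earlier DNA copying. Two hours may precede damage, while by 72 hours troponin may be normal again, probably because leakage has eased. Both sexes could appear unharmed.

Choose 24 and 48 hours, because markers can be high in healthy-looking mice and normal in sick ones whose hearts remain damaged. Keep both times, since laboratories differ on whether troponin drops after 36 hours or is still raised at 48. Check the course in each sex, adding 6–8 hours if resources grow. Routine histology can miss this injury, so save tissue for electron microscopy.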